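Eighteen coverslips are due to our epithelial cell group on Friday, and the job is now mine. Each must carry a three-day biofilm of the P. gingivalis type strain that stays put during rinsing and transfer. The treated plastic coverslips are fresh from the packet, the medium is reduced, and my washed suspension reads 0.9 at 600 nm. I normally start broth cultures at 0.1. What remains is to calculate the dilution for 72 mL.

My broth habit is a poor guide here, because I need attached cells, and generous seeding can leave this organism with less biofilm or none. I will start at 0.01, which withstands daily medium changes. That takes 0.01 × 72 ÷ 0.9 = 0.8 mL of suspension, plus 71.2 mL of medium.

The density effect is only one group's qualitative observation, so I will rinse and stain spares seeded at 0.003, 0.01 and 0.1. Should attachment disappoint despite cloudy wells, I will try diluting further before adding more bacteria.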